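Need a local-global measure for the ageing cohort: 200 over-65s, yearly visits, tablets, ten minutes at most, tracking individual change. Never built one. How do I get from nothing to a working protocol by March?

I'd adapt Kimchi-Palmer matching: people pick which of two figures resembles a briefly shown reference, with no level specified. It can retest around 0.6 to 0.7, though that needs checking in over-65s. Bias from naming big or small letters fluctuates between days, retesting around 0.3 to 0.4 even with excellent split-half reliability.

Spend a month building it in jsPsych or PsychoPy and watching five older adults try it, with two large buttons. After practice, interleave 32 free-choice trials (score the proportion of global choices) with 32 having one correct match (score median correct local minus global reaction time). Fix the tablet model, stand and viewing distance, and record acuity yearly, since failing vision can mimic change.

Allow two months to test 40 to 50 over-65s outside the cohort twice, a fortnight apart. Look for retest reliability around 0.8 to track individuals. Split-halves from so few trials can undersell a stable score, so add trials within your ten minutes before dropping one. Freeze the software and instructions in February. If neither score comes close, limit your claims to group change.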